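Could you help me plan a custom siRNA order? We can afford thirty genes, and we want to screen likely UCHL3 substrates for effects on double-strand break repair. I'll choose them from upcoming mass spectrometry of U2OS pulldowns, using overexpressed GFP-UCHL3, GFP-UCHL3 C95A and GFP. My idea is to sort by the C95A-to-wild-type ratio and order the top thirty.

That order would probably omit Ku80, a core repair factor that UCHL3 deubiquitylates in vitro. Overexpressed wild type retrieves it from U2OS cells and C95A doesn't, so your ranking would bury it before screening began.

First score each bait against GFP, starting with twofold enrichment at 5% FDR. Pool the hits, with no penalty for absence from C95A. Schedule separate deubiquitylation assays, since neither binding nor a knockdown phenotype proves catalysis. Then order your thirty from the pooled list, prioritising enrichment over GFP and relevance to repair.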